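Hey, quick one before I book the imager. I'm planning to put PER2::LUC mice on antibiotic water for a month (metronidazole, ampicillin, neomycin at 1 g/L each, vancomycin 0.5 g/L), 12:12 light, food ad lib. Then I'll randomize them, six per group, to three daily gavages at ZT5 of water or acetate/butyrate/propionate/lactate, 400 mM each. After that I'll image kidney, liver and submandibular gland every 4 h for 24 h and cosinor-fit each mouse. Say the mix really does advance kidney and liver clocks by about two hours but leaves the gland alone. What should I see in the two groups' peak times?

The first thing I'd weigh is the gavage itself, since handling during the rest phase can advance peripheral clocks. Your water group gets the same handling at ZT5, though, and both groups share the antibiotics and repeated anaesthesia. These could move both baselines, but they would have to nearly saturate the phase response to hide the treatment, which is unlikely with three brief gavages. The mix is also a sizeable osmotic load that water doesn't match. That bears on why the clocks move, but doesn't change the shift you're supposing.

Four-hour sampling might look too coarse for a two-hour shift, but a cosinor fit uses the whole curve and can place the peak between samples. If peak times vary between mice with a standard deviation of roughly an hour, six per group gives a standard error on the difference of about 0.6 hours. The scatter would have to approach two hours to seriously obscure your effect, which I wouldn't expect with clear rhythms under a 12:12 cycle.

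So you should see kidney and liver peaking about two hours earlier in the mix group than in the water group, with submandibular peaks overlapping. Control peaks should fall roughly in the early to middle part of the night, so if a control organ peaks at ZT17, for example, expect about ZT15 with the mix. Within treated mice, kidney and liver should also sit about two hours earlier relative to the gland than they do in controls. I'd go ahead and book the imager.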